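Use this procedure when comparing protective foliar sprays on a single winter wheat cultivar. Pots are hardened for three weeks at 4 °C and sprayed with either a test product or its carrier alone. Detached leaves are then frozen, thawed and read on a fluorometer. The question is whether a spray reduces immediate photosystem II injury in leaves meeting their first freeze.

Freshly hardened leaves can mislead when their fluorescence is used to rank wheat accessions for whole-plant winter survival. That job calls for undamaged leaves collected in late winter, after weeks of frost. Here, first-freeze injury to the leaf is itself the outcome, so the ordinary Fv/Fm comparison is appropriate.

1. Assign sprays to pots at random, so that chamber position does not bias the comparison.
2. Take leaves of matching age when hardening ends, because prior frost would change the question.
3. Keep some leaves from each pot unfrozen, to reveal any effect of the spray alone.
4. Freeze the others together in darkness, with ice in every bag, so that uneven supercooling does not imitate protection.
5. Thaw slowly and dark-adapt for 30 minutes, allowing functional reaction centers to open.
6. Record minimum (Fo) and maximum (Fm) fluorescence and calculate Fv/Fm = (Fm−Fo)/Fm, which falls with injury.
7. Compare the decline from unfrozen controls, treating pots as replicates because each was sprayed independently. A smaller decline indicates leaf protection.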